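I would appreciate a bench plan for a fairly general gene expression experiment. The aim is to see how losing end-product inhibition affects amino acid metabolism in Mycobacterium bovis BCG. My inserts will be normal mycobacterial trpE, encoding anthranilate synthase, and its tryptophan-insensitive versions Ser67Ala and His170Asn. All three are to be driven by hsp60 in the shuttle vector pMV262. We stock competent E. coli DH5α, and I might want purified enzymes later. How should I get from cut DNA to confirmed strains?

What stands out is the pairing of those two alleles with hsp60, a promoter that is always on. In DH5α, cloning either one in pMV262 consistently fails, while the normal gene clones. Harm to E. coli from unregulated enzyme activity is the likely reason, though it is unproven. Both constructs can be recovered by electroporating the ligations directly into BCG, so build your plan around that.

1. Prepare competent BCG before you start ligating. The culture grows slowly and will set your start date.
2. Treat the cut pMV262 with 0.5 µL alkaline phosphatase for 30 minutes to limit self-ligation. Remove or inactivate the phosphatase, then ligate each insert separately.
3. Desalt the two variant ligations and electroporate them into BCG. Conventional starting settings are 2.5 kV, 25 µF and 1,000 Ω with a 0.2 cm cuvette.
4. Let the cells recover in broth without antibiotic. I can't give you an expected colony yield, so plate the whole recovery.
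5. Select on 7H11 agar containing 25 µg/mL kanamycin for three weeks at 37°C.
6. Screen by colony PCR across the vector-insert junctions. BCG has its own chromosomal trpE, so primers lying wholly inside the gene can make an empty-vector colony look positive. Confirm candidates by restriction digestion and sequencing.

The wild-type construct can take the familiar route. Clone it in DH5α, verify it, and electroporate the finished plasmid into BCG.

When you need purified enzymes, use the inducible vector pET30a+ in E. coli BL21(DE3), which produces both variants. Induce with 0.02 mM IPTG for 16 hours at 20°C.

For now, start the BCG culture and schedule the variant ligations for when those cells are ready.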